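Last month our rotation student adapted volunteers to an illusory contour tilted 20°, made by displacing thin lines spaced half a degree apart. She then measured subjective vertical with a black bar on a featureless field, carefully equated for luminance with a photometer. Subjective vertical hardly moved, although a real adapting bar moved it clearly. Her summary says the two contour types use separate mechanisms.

Concluding that the mechanisms are separate could mistake a change of background for a failure of transfer. Aftereffects weaken when a lined adaptor gives way to an unlined test, and photometry cannot fix that. She should retest with the bar lying across the same thin lines, half a degree apart but undisplaced, positioned between the adaptor's lines. The featureless field and short orthogonal lines then serve as comparisons, each scored against its own unadapted baseline. Any recovered shift will probably be modest, and prior evidence is slim, so she should compare conditions within each volunteer.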